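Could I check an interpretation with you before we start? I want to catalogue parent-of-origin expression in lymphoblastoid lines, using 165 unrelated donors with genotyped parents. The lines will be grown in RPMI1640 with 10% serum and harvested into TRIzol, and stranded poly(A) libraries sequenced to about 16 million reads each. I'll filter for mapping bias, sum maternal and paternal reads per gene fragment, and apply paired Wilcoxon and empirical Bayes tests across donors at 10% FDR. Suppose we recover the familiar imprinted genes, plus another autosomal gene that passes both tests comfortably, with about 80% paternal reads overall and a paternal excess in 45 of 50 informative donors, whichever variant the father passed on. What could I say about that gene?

If this gene later proved a false lead despite clean controls, I would look first at the cultures. Lymphoblastoid lines can become dominated by a few clones, so random monoallelic expression can resemble imprinting within a donor. Neither your mapping filter nor recovery of known imprinted genes would reveal that.

However, random silencing is blind to parental origin, so it should favour the mother in about as many lines as the father. A few deeply sequenced clonal lines could skew the pooled 80%, but they could not produce a paternal excess in 45 of 50 unrelated donors. The chance of so lopsided a split is roughly four in a billion, negligible even across all genes tested. A cis-regulatory variant or residual mapping bias is also a poor explanation, because either would follow the allele, whereas your excess follows the father whichever variant he transmitted.

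You could therefore say that the gene shows paternally biased expression, about four to one, in lymphoblastoid lines, which is strong evidence of partial imprinting there. I would include it in the catalogue on those terms. Claiming the same in primary tissues, or a particular methylation mechanism, would need separate evidence.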